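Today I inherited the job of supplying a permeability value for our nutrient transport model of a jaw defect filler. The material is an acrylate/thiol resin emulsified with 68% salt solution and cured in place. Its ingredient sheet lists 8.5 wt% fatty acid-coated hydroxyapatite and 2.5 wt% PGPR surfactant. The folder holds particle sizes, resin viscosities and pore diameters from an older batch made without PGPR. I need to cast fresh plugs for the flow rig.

Permeability depends on the windows between pores, so my casting order could decide the number. With so little PGPR, adding it to the finished emulsion may give sound-looking plugs that are sealed inside. Blending it with the particles at the outset may give me no stable emulsion.

I will therefore disperse the particles and initiator in the monomers alone, and thin the PGPR with its own weight of the recipe's thiol. I will shake in two thirds of the salt solution, a third at a time. The PGPR goes in next, followed by the last third, which should create fresh interface for it. I will shake by hand in 25-second bursts, since our centrifugal mixer may not emulsify this mixture.

This order has not worked consistently across labs, so I will also try PGPR first and PGPR last at the same dose, and inspect fractured plugs by electron microscopy.

Once I see windows, I will calculate permeability as flow rate times viscosity times plug length, divided by the product of cross-sectional area and pressure drop.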